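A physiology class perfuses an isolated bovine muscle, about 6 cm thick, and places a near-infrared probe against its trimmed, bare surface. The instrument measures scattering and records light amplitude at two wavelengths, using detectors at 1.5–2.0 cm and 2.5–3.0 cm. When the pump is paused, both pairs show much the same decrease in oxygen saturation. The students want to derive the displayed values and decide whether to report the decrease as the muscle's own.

In a thick, uniform scattering medium, steady light amplitude A at distance r approximately follows

ln(r²A) = c − kr, where k² ≈ 3 × μa × μs′.

Here μa is absorption and μs′ is reduced scattering. Surface losses shared by the detectors enter c, so subtracting readings at two distances removes them:

k = [ln(r₁²A₁) − ln(r₂²A₂)]/(r₂ − r₁).

Calculate μa = k²/(3μs′) at each wavelength and subtract water's absorption. Using natural-log extinction coefficients, solve μa = εO × HbO + εR × HbR across the two wavelengths for the oxygenated and deoxygenated concentrations, which include myoglobin. Then SmO2 = 100 × HbO/(HbO + HbR).

The key assumption is uniformity. In an intact limb, millimetres of fat affect k itself and can reduce the apparent desaturation in both pairs. Agreement would then be insufficient, and the decreases would need relating to adipose thickness.

This probe touches trimmed muscle, so that layer is absent and k describes the muscle. The students can subtract saturation at the end of the pause from its perfused baseline and report the difference as muscle desaturation, using either pair.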